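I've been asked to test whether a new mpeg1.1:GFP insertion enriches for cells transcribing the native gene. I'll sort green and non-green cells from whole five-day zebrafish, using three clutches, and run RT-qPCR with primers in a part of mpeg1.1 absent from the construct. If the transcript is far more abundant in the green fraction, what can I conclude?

Amplifying the transgene's own RNA would make this circular, but the primer position excludes that. The design does resemble a risky one, in which one marker gathers cells from a whole animal and unsuspected lineages are given the target's name. With this promoter, metaphocytes, neutrophils, dendritic-like cells and NK-like cells come along, so a bulk "macrophage" profile needs other evidence of identity.

That error requires a step from marker to cell type, and my question contains none. Those cells transcribe *mpeg1.1* themselves, so a working reporter ought to collect them. They belong to the population I was asked about.

I'll sort live green singlets in the standard way. Given that result, I can conclude that the insertion enriches for cells expressing native *mpeg1.1*.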